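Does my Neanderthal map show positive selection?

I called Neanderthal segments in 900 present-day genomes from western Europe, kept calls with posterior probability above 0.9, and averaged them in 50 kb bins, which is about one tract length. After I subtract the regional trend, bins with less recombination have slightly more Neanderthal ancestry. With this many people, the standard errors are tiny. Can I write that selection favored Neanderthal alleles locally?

Best answer: Not yet, because your caller could create that pattern. Low recombination leaves physically longer tracts, which pass a 0.9 cutoff more easily. Adding people won't restore a short tract that is missed in everyone. Expect different callers to match poorly over tens to hundreds of kilobases, and well only over several megabases.

Get maps from two more callers, and build frequencies from both mean posteriors and thresholded calls. Interpolate these and log recombination onto one even grid. Run a maximal overlap Haar wavelet transform on each chromosome, since ordinary bins mix scales.

Now correlate the maps' coefficients with each other, scale by scale. Only then correlate each with recombination. Weight chromosomes by length, and get errors by jackknifing over them.

Claim selection only where the maps agree and the result survives changes of caller and cutoff. Selection against Neanderthal ancestry predicts a positive correlation. Detection bias is the likely explanation for a negative one at fine scales, though this is unproven and real selection could contribute. Even unanimous callers may share that bias.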